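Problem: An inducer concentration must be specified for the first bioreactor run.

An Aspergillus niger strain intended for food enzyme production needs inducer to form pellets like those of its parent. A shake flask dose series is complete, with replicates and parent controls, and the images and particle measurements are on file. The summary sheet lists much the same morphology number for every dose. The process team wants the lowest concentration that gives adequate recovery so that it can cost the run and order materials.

Likely trap: Similar scores make the cheapest dose look sufficient, although the pellets may differ considerably. Morphology number takes no account of size and is close to (solidity/aspect ratio)^1.5. By that formula, solidity 0.91 with aspect ratio 1.40 scores the same as solidity 0.78 with aspect ratio 1.20. The second pellet could be much further into recovery, with a rounder body and an edge broken up by clusters of normal hyphae. Choosing on the score could send a stunted culture to the reactor.

Remedy: Establish the order of recovery before considering cost.

1. Break the summary into five charts against concentration, covering diameter, area, aspect ratio, solidity and morphology number. Display flask averages and the corresponding parent controls. Watch for solidity and aspect ratio dropping together.
2. Account for loose growth by expressing pellet area as a percentage of all fungal area. Use outline overlays to choose the size boundaries between debris, dispersed mycelium and pellets. Dilute samples containing mats, or omit the mats.
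3. Tabulate how far each measurement lies from its control, and how much that distance changes at the next concentration. Derive the intervals from replicate flasks.
4. Resolve contradictory trends at the microscope. Do not reject a concentration for low solidity until you know whether the rough margin is new growth, injury or a segmentation error.
5. Order the concentrations by closeness to the parent in diameter, aspect ratio and pelleted percentage. Skip area, which mostly repeats diameter. Keep solidity out, including from combined scores, unless the images justify it. Record ties, disagreements and unresolved defects.
6. Cross-check on agar by measuring the length of young hyphae and their length per branch.

Specify the lowest concentration whose remaining gaps the process can tolerate.

Caution: Support for this pattern is limited to one gene in shake flasks, with the cause judged by eye. Image pellets from the first reactor run before fixing the specification.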